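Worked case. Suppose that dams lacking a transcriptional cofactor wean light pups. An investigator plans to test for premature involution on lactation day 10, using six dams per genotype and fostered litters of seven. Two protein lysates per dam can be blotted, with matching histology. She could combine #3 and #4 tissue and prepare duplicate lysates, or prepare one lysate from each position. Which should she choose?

Duplicates guard against handling error, and a mixture seems a fair match for pups that feed from many glands. However, mixing assumes that the ingredients are versions of the same thing. When parallel parts can fail separately, a blend is dominated by whichever supplies the most material, and that may well be the part that has not failed.

A shrunken gland would contribute little to this lysate. Its fall in pSTAT5 could be masked by its larger neighbour, and its rise in pSTAT3 diluted. The investigator would then be close to sampling the healthy gland alone, and could mistakenly reject involution.

Such a mismatch is possible in mice. The thoracic #3 glands can involute prematurely while the same dam's #4 glands, the usual sample, show normal markers. The cause is unknown, and the evidence is too limited to say that #3 is always the vulnerable pair.

She should therefore prepare one lysate per position. After photographing all pairs and recording suckling, she weighs #3 and #4, fixes one side and freezes the other, first removing muscle from #3 and the lymph node from #4. She blots each for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, and scores alveoli in the matching sections. Each position is compared with its own control, and a normal #4 never overrules a regressed #3.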